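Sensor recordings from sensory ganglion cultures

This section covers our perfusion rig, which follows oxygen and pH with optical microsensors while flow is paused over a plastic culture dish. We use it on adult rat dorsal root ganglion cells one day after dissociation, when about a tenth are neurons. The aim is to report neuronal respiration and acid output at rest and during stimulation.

Most people would purify first, risking large neurons, although the other cells may barely affect either sensor. Evidence is thin, so test this.

1. Wash uncoated sister dishes repeatedly soon after plating, because neurons detach while other cells cling.
2. Record washed and mixed dishes identically next day, so rates are comparable.
3. Count NeuN and DAPI staining, because bare dishes also read low.
4. Multiply each background-corrected washed/mixed rate ratio by the mixed/washed non-neuronal count ratio, giving the non-neuronal share adjusted for cell loss.
5. Skip purification when that share cannot explain your effect, sparing needless handling.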